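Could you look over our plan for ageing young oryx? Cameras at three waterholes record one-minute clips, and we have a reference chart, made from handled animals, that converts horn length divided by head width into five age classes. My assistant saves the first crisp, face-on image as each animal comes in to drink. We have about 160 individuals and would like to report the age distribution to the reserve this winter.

An oryx coming to drink is changing the pitch of its head. Its backswept horns can point well away from the camera while its face looks perfectly square. Horn length then shrinks by the cosine of the tilt, about 13% at 30 degrees, while head width holds steady. Your ages would run young.

Step through every clip, including those whose saved image looks fine. Among face-on frames, choose the one with the horns closest to perpendicular to the camera's line of sight, and calculate the ratio there using the chart's landmarks.

Next, score a random subset from both the saved and the chosen image. For each original class, calculate the share that moves and the average signed shift, with a bootstrap interval. I cannot tell you how often oryx will change class, so let this decide which classes to merge.

Keep animals you cannot measure, in broad visual categories where possible. If a clip offers only one view, use broad categories there too, and tell the reserve that those ages are probably underestimates.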